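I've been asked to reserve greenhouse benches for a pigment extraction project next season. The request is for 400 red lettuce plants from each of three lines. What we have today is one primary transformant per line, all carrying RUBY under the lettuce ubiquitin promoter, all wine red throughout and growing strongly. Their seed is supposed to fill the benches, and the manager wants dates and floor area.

I can't book on normal lettuce yields. Plants this red may give just 0–50 selfed seeds each, apparently because they are male sterile, however robust they look or yellow their pollen. I'll stagger wild-type sowings now, dab that pollen onto their stigmas from the first flower, and harvest the tagged heads a fortnight later. Even that means tens of offspring, only half pigmented for one locus, so 400 probably needs another generation. The forecast is rough, and I'll reserve benches once I've counted filled seed. If paler leaves are acceptable, I'll propose a weaker cassette.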